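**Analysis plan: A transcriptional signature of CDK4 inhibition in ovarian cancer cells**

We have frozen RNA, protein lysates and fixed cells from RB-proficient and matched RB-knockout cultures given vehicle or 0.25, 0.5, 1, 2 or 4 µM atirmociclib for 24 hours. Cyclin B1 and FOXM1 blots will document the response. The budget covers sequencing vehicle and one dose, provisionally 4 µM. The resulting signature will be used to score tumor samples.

The provisional dose is high enough that atirmociclib may reach CDK2 and CDK1. We therefore anticipate partial marker recovery at 4 µM from G2/M accumulation, which would contaminate the signature and mask suppressed genes.

We will plot the blots without imposing a monotonic fit and measure DNA content in the fixed cells. We will sequence the lowest dose giving strong marker loss, reduced RB phosphorylation and G1 accumulation while leaving knockout cells largely unchanged. Rebounding doses will be excluded as probably off-target, although these checks cannot establish which kinase is responsible.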